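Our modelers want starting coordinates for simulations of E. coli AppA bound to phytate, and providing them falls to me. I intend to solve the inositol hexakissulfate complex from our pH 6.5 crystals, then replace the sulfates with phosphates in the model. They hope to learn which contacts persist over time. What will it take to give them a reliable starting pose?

The natural first move is a mother-liquor soak, but that would leave me without a pose to hand over. Binding is probably too weak there, given that this mimic inhibits roughly a hundredfold better in glycine at pH 3.0 than in acetate at pH 5.5.

I will instead soak for 20 minutes at 16 °C in 0.6 M glycine pH 3.0 with 9 mM ligand, 20% PEG 3350, 20% glycerol and no extra salt, keeping that acidity, buffer and ligand through cryoprotection. The modelers will get coordinates once omit density defines the whole molecule.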